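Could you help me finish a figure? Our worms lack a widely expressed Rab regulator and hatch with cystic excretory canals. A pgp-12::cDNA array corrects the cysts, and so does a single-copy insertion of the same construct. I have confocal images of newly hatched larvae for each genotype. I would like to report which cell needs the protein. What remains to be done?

Look at embryos first. Although pgp-12 and glt-3 are called excretory-specific, their reporters also appear in other embryonic tissues. Your cysts arise before hatching, so those tissues could contribute to rescue. Both constructs share the promoter and hence the doubt. Nobody can size that risk from the qualitative evidence available.

1. Image a single-copy reporter of your exact fragment in whole embryos through canal formation.
2. If other cells glow, repeat the rescue using the 785 bp upstream of the T28H11.8 start codon. Its expression has been detected only in the excretory cell, from threefold onward, so failure could simply reflect late onset.
3. Test necessity by tagging the endogenous regulator with ZF1 and driving ZIF-1 from that fragment. Confirm that neighbors retain the protein while the excretory cell loses it.
4. Check hatching and canals in driver-only and tag-only animals. Endogenous ZIF-1 destroys tagged protein in early somatic cells, so use zif-1(gk117) if yours is required then.

Meanwhile, write that rescue is consistent with action in the excretory cell, although other embryonic tissues may contribute.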